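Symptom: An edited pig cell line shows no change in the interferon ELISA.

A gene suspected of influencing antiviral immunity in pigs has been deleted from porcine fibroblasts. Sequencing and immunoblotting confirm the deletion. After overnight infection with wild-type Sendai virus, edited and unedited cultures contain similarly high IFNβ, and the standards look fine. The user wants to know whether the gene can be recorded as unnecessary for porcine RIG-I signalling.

Wild-type Sendai can drive normal interferon output from cells that lack a real contributor to RIG-I signalling. This is known from one mouse adaptor, so check it directly in pig cells. Compare both lines using wild-type virus and established C- or V-deficient strains at equal dose and time. Add an unrelated stimulus, such as transfected in vitro-transcribed double-stranded RNA. Alongside IFNβ and IRF3 activation, assess NF-κB through IL-6 and DNA binding, and IRF7 through phosphorylation. Confirm any deficit by restoring the gene. Record it as dispensable in these cells only if all stimuli and branches give normal responses.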